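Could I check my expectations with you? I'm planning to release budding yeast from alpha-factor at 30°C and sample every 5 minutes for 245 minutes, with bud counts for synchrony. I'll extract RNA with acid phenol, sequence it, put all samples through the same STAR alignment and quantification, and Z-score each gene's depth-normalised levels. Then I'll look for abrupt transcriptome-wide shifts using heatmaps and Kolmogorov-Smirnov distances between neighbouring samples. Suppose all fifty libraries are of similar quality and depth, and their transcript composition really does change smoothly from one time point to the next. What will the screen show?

Z-scoring subtracts one constant from each gene's trajectory and divides by another, so a smooth trajectory stays smooth. The Kolmogorov-Smirnov distance then compares the distributions of roughly 6,000 such values in neighbouring samples. When each value moves only a little, the distribution generally does too.

One possible source of false jumps is that Z-scoring gives flat, weakly expressed genes the same variance as strongly cycling ones, magnifying their counting noise. A transcriptome-wide boundary, however, requires many genes to move together in one sample. With comparable libraries processed identically, counting noise is largely independent between genes and produces speckle and a modest baseline distance.

Another is that smooth change need not be slow. Recovery from pheromone and the first G1/S wave can move many transcripts appreciably within five minutes, raising the early distances. This should appear as a rise and fall over neighbouring intervals, consistent with release and budding, rather than an isolated break across the transcriptome. With so many genes, a distance of only about 0.025 is nominally significant, so significance alone would not indicate abruptness.

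The screen should therefore show no abrupt transcriptome-wide shifts. Heatmaps ordered by peak time should display a fading mating response and staggered cell-cycle waves over roughly three cycles, damping as synchrony decays. Neighbouring distances should be generally small, with modest fluctuations and probably their highest values soon after release.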